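A dead yeast cell can glow red without activating its red reporter. This matters when mating pheromone is combined with sorbitol, which kills about a third of the cells for unknown reasons. The corpses seem to have chosen one signalling response over another. Sorbitol alone is well tolerated, so testing it alone reveals nothing. A control can expose an artefact of damage only if it includes the damage.

**Exercise**

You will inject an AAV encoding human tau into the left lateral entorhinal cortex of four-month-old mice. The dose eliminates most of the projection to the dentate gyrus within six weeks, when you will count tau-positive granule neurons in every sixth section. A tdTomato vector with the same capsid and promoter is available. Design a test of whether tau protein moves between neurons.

**Solution**

Measurement here follows heavy injury, and injured cells can generate the very signal being sought. Injecting tdTomato alone would repeat the sorbitol-only test. In the tau mice, broken terminals may shed vector into granule neurons, inflating the count. Yeast workers can discard dead cells, but these neurons are living bystanders, so you must reproduce the injury in the control.

Uptake of shed vector is a leading, though unconfirmed, explanation for such spread. No dose of tdTomato alone weighs against it, because a reporter can reach target neurons once their input degenerates. Use toxic tau, subtoxic tau, tdTomato alone, and tdTomato plus toxic tau. Try one third of the toxic dose as subtoxic, and verify survival. Equalise total particles in the reporter groups. Red granule neurons only after co-injection would indicate nonspecific spread. Finally, seek transgene RNA by in situ hybridisation, which should reveal cells making their own tau.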